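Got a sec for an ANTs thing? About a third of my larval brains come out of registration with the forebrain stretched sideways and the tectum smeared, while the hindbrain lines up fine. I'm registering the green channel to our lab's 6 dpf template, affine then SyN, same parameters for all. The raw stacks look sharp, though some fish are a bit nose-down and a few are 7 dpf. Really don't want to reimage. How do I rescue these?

You shouldn't need to reimage. Most likely the affine misses the pitch of the nose-down fish, and SyN distorts the front to compensate. The extra day rarely matters much.

Overlay the affine-only output on the template for three bad fish. If it's already off, start at step 1. If it looks good, start at step 3.

1. Fix the starting pose. Check the voxel spacing in the headers, roughly align each fish in ITK-SNAP, and pass that transform to antsRegistration with -r. Then run Rigid, Affine and SyN, using mutual information for the first two.

2. Check coverage. Tilting can push the forebrain out of the stack, so ANTs stretches what remains. Mask the template to the part you imaged.

3. Exclude the eyes and skin with a slightly dilated brain mask (-x), since their fluorescence can pull the forebrain sideways.

4. Restrain the warp. Try SyN[0.1,6,0] with cross-correlation at radius 2, lowering the step to 0.05 if it still smears.

For stubborn fish, register through your best-aligned similar fish, or place 15 to 20 landmarks in BigWarp.

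Rerun everyone with the final settings, and check the habenulae and tectal neuropil in side view. Apply the transforms to any other channel in a single antsApplyTransforms call, so it's only interpolated once.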